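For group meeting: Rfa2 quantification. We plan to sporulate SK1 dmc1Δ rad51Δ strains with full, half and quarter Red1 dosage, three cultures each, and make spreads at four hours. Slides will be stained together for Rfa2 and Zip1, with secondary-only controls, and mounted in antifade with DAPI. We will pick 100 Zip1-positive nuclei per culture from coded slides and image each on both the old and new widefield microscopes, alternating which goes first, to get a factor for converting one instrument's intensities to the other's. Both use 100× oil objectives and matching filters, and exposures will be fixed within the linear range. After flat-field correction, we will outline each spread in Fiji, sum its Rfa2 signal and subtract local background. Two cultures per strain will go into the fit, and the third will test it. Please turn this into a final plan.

We are using Red1 dosage to vary the Rfa2 signal, and it may not vary as much as we expect. Without Dmc1 and Rad51, single-stranded DNA keeps accumulating, and a nucleus has only so much RPA to coat it. If that pool is largely bound by four hours, strains making different numbers of breaks could look alike. That would matter if we were inferring break numbers, but we want a conversion between microscopes, and each nucleus is compared with itself. Even with overlapping strain means, differences in meiotic timing and spreading should very likely give us a useful range of brightness.

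Choosing Zip1-positive nuclei is harmless for the same reason. With less Red1, Zip1 staining may be patchier and we may select a somewhat different population, but both instruments still see the same objects.

Each spread also has a finite amount of fluorescence to give, so could the first exposure spoil the second? With long illumination it could, but antifade should keep the loss modest, and alternating the order stops it from consistently penalizing one microscope. At the bright end, we are staying within the linear range. At the dim end, camera offsets and background could distort a simple factor, but local subtraction deals with those and the secondary-only slides show us the floor. Different pixel sizes and gains become part of the factor when we sum over the same spread, and flat-fielding handles position in the field. If one factor is nevertheless inadequate, the reserved cultures should show it.

So we go ahead as written. We stain all nine cultures' slides together, image 100 nuclei per culture from coded slides on both microscopes in alternating order, fit the factor on 600 paired measurements, and test it on the remaining 300 at the same settings.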